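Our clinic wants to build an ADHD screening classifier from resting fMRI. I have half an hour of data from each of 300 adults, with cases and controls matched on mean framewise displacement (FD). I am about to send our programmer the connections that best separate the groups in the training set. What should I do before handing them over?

Reselect those connections after adjusting for the pattern of head movement, or your classifier may learn fidgeting style. Matching means leaves jerks and steady jitter indistinguishable.

Within the training set, summarize each FD trace's size, skewness, frequency balance and Hurst persistence using several measures. Average over runs, standardize, and regress about five principal components out of connectivity. Add components until partial least squares with permutations no longer predicts the residuals from those measures. Compare the groups on the components too. Favour connections that survive, accepting that some real ADHD signal may be lost.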